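Which side of a comparison actually moved? I keep asking this as I read.

Yeast geneticists measure repair by comparing colonies from broken DNA with colonies from an unbroken control. Cells lacking nuclear Pif1, a DNA-unwinding enzyme, can do badly with the control, probably because of its chromosome-end repeats. Their repair then looks better than it is.

Immunologists put mutant and normal B cells into one mouse and compare their division. Vigorous mutants can hold the normal cells back, so the gap overstates the mutants' own gain. In each case, the change under study also reaches the baseline.

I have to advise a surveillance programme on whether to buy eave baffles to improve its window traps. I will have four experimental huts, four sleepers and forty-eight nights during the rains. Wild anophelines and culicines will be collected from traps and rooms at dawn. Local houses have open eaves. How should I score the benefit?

The trap's share comes to mind first, but that makes the room catch my baseline, like the yeast control or the normal B cells. Baffles could thin it out, possibly by limiting entry. The share would rise, and we might buy hardware that delivers no additional specimens. Other groups get conflicting results, so I need a local check.

The yeast workers can change controls. I have to follow the immunologists and examine each population separately. I'll rotate configurations and sleepers, and tabulate trap, room and total counts per hut-night, keeping anophelines apart from culicines. Each count gets a baffled-to-open ratio and confidence interval, adjusted for hut, sleeper and date. The purchase will rest on the trap ratio. A higher share produced by lower room catches will be reported as no demonstrated improvement in capture.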